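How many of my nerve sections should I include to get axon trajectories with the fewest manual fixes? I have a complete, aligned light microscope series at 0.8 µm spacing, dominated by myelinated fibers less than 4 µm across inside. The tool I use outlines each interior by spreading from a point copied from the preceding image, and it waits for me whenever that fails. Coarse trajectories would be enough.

Use every section, even for coarse trajectories. Narrow axons wander, deform and shift out from under the copied point, and widening the interval increases those misses faster than it reduces the image count. Expect around a third more fixes with alternate sections and almost half more with one in three, even when tilt geometry suggests ample clearance.

Support for those amounts is limited. To check yours, follow the same representative axons along a short, fixed length at all three spacings, and compare the total number of fixes rather than fixes per image.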